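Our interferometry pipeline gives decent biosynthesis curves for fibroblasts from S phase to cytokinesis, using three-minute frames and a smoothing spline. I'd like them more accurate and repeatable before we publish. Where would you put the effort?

I'd put it into the mass measurement in each frame, especially background correction and segmentation, because differentiating magnifies small errors that no spline can repair. Fibroblasts carry real mass in thin edges, and rounding pulls that mass into view, which can look like a burst of growth.

Start by running fixed cells through the whole pipeline overnight. Their apparent growth rate gives you your noise and drift. Subtract an empty-field reference, fit each frame's background using only cell-free pixels, and dilate the masks until integrated mass plateaus, usually by a few micrometres. Seed sparsely, let the stage warm for an hour, and control focus and evaporation.

Then examine mitosis, where rounded cells can cause phase unwrapping errors and move out of focus. Check that the daughters sum to the mother. A useful test is to round up interphase cells with brief trypsinisation, referencing the background in that solution. Their mass should stay put, so any step estimates your shape bias.

Next, pass simulated curves with known rate changes and your measured noise through the spline. Choose one smoothing setting from that, and compare it with local linear fits over 30 to 60 minutes. Splines are least reliable at their ends, just where your cytokinesis falls, so keep tracking the summed daughters for another hour. Three-minute frames are ample for interphase, and I'd go to one minute only for claims about stages within mitosis.

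Align cells on anaphase or furrowing, and normalise rates to mass before averaging. Aim for at least three independent experiments with a few dozen cells each, matched for passage, serum lot and density, and calculate uncertainty across experiments. Fix the exclusion rules beforehand.

Finally, call the result net dry mass accumulation, and state your refractive increment, typically 0.18 to 0.19 mL/g. Interferometry can't separate synthesis from degradation or secretion, and fibroblasts secrete plenty, so a claim about biosynthesis itself needs a stage-matched amino acid labelling pulse. Dry mass also includes solutes, which mitotic swelling may add, though that's uncertain in fibroblasts. If an early mitotic rise survives the shape checks, see whether it persists with swelling suppressed by EIPA (start at 10 µM), confirming that labelling is unchanged.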